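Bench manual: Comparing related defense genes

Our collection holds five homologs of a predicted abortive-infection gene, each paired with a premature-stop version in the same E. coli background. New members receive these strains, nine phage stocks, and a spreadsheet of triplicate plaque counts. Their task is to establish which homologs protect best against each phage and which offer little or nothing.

Most people begin by dividing the titer on each defended lawn by the control titer and sorting the ratios. Keep those numbers, but postpone the ranking. A homolog that sharply reduces progeny may still allow nearly every plaque to appear, and further plating repeats the same bias.

1. **Test all 45 pairs in liquid.** This matters most for apparent negatives, even those with tight triplicates, because yield losses accumulate over successive infections.
2. **Match the cultures.** Use identical induction and equal exponential-phase densities for each homolog and its stop control. Confirm that expression leaves growth unaffected, or poor growth could pass for defense.
3. **Infect lightly.** Give both strains the same dose, initially 0.001 to 0.01 phage per cell, to allow several rounds. The same dose in medium alone supplies the input titer.
4. **Time the harvest.** Start with three hours of shaking, then adjust from a pilot for each phage. Aim for hundredfold or greater control amplification before the plateau, after which the gap can close.
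5. **Count on one permissive, defense-free strain.** Remove the cells first, so that defense has no further effect.
6. **Calculate protection.** Fold replication, R, is final titer divided by input. Log protection is log10(stop-control R / homolog R). Use at least three biological replicates to obtain a mean and uncertainty.
7. **Read the control first.** If it barely amplified, the run says nothing. Otherwise, a homolog R of about one or less shows no net replication, and a reproducible intermediate value shows partial defense.
8. **Rank within each phage.** Cycle lengths vary, and residual input limits the protection you can see.
9. **Show both assays together.** Plates alone justify "no reduction in plating efficiency," whereas "no defense detected" requires two negative assays. Support for stronger, steadier liquid results rests on a single enteric abortive-infection family, so check whether yours performs better on agar.
10. **Test mechanism separately.** At about five phages per cell, abortive infection kills cells while releasing few progeny. Lysis at that dose therefore does not show that defense failed.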